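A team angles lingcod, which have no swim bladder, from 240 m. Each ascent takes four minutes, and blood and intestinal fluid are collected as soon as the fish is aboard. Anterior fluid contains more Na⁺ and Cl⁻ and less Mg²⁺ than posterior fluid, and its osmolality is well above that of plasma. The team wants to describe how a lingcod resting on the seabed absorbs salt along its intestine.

**1. Does this pattern establish resting absorption?**

No. Even a brief tow upward can apparently drive seawater into the anterior intestine, adding NaCl and diluting Mg²⁺. The result resembles absorption, and fast dissection cannot undo it. Resting gut fluid should nearly match plasma in osmolality, so the anterior excess is a warning.

**2. How should the team obtain resting values?**

They should let most fish recover quietly in aerated seawater at seabed temperature, keeping deck samples as a capture-affected comparison. The minimum recovery time is unknown, so they should sample from about nine days onward until values level off. After at least four days without food or handling, each fish is bled, euthanised and drained by segment. Both groups need gut contents recorded, solids removed and identical assays. The analysis tests group, segment and their interaction, allowing for repeated samples within fish.

**3. How can they gauge the intrusion?**

Using anterior Na⁺, (deck − recovered)/(seawater − recovered) approximates the seawater fraction. It is only a rough check, because recovery also changes pressure and a true depth effect cannot be excluded.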